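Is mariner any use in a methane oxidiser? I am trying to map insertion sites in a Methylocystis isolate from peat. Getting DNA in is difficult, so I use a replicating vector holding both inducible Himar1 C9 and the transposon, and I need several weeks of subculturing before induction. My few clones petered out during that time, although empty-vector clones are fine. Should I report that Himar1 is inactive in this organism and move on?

Calling it inactive could get the explanation backwards. Uninduced promoters leak, and C9 may be active enough to wreck its own plasmid or hit essential genes, with losses compounding over your weeks of growth.

Rebuild with Himar1 E137K, restoring glutamine 131, and put it behind both an inducible promoter and a theophylline riboswitch. In E. coli this enzyme has roughly 20 times wild-type activity, against 50 times for C9. You can make up that gap with more cells, provided they survive. The combination is stable and yields insertions in Chlamydia, but neither that outcome nor the suspected cause is established for your isolate.

To check, subculture under selection for your whole schedule alongside empty-vector, transposon-only and transposase-only strains. If only the complete construct fades, drop to Q131R alone or wild type, or weaken translation. Once it holds, try the inducers singly and jointly, then count distinct chromosomal junctions with and without induction. Combine independent inductions until adequately deep sequencing stops finding new sites.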